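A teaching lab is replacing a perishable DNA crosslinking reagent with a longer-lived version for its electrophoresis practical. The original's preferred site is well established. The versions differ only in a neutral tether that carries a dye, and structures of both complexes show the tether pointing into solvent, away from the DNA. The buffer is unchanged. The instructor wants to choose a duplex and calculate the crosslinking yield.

Yield depends on site occupancy and reaction rate, and relative occupancy follows from DNA contacts. Deleting a group that attracts one site and repels another shifts both occupancies, potentially reversing their order. This tether touches no DNA and changes no charge, so neither shift is expected. Use the established target duplex.

On a denaturing gel, linked strands migrate slowly, giving intensity X, while separated strands give total intensity U. Since signal from end-labeled DNA is proportional to amount, the yield is X/(X + U). Subtract background, include an untreated lane and proceed normally.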